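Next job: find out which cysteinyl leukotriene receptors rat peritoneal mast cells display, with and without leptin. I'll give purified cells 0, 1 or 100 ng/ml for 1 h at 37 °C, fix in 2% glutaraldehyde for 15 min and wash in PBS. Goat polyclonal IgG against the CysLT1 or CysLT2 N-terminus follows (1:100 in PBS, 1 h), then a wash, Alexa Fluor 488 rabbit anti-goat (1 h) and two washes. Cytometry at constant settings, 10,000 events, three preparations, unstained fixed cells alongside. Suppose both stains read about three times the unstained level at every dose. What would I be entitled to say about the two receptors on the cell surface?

If I reported both receptors as present and later proved wrong, where would the error have entered? Unstained fixed cells account for autofluorescence, which glutaraldehyde raises considerably, but they never meet an antibody. They can't tell me whether the extra signal comes from recognition of a receptor or from IgG simply sticking.

Here sticking is very likely. Fixation in 2% glutaraldehyde leaves reactive aldehyde groups on the cells, and a PBS wash doesn't remove them. With no quench or protein block, and the primary diluted in plain PBS, the goat IgG is the first protein those groups encounter. It can attach covalently, survive washing and be detected by the secondary, which can also stick directly. Mast cell Fc receptors and any exposed granule heparin could add more. To explain the whole result, this binding need only contribute twice the unstained signal, which is quite plausible after two hour-long incubations. Two different antibodies giving the same reading at every dose is just what I'd expect from it, although that doesn't prove it.

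I also wonder whether such heavy cross-linking would mask the N-terminal epitopes. It could reduce real binding enough to hide beneath that background, so the flat dose response is weak evidence that leptin does nothing.

I'd be entitled to say only that the staining procedure raises fluorescence threefold. I couldn't claim that either receptor is on the surface, that they are equally abundant, or that leptin leaves them unchanged, and much of the signal is probably non-specific. I'd repeat it on live cells kept cold, or after mild formaldehyde fixation and a glycine quench, blocking with rabbit serum and Fc block. I'd include concentration-matched normal goat IgG and secondary-only tubes at each dose, and count only signal above the goat IgG control, ideally confirmed by peptide competition or receptor-negative cells.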